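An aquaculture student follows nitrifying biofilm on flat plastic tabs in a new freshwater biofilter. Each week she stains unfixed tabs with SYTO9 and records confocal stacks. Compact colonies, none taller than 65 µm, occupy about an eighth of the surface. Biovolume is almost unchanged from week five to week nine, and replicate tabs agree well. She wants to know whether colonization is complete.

She must first check colony interiors and compare biovolume with an independent measure from the same tabs.

**1. How does she do that?**

She views XZ and YZ sections through each week's largest colonies. From now on, she also halves each tab, imaging one half and sonicating, scraping, and rinsing the other for cell counts and intracellular ATP. Amount per area is concentration × pooled volume ÷ sampled area.

**2. Why are low coverage and consistent replicates insufficient?**

Most cells sit inside colonies, however empty the surrounding plastic is. If only colony surfaces stain, every replicate misses the interiors, and a severalfold increase can go unseen.

**3. What should she conclude if colonies are hollow and counts and ATP rise?**

Colonization is continuing, and biovolume is a lower bound. She should report it with and without filled outlines, but base the trend on counts and ATP. Images alone cannot establish poor dye penetration, since cavities or light loss look similar. Interiors that brighten with longer staining would support it.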